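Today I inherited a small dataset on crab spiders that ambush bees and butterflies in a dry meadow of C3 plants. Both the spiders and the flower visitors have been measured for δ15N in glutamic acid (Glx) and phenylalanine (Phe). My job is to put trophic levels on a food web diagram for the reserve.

Most people would start by allowing 7.6‰ of Glx−Phe widening per level. But spiders apparently manage only about 1.9‰, so one eating strict herbivores would land at 2.25 on my diagram instead of 3. I'll take their increment out and count that level separately:

TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64

My plant baseline, β, is −8.4‰. The insects keep the standard equation. Since evidence for 1.89 is slim, I'll see whether the spiders finish roughly one level above the visitors they eat.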